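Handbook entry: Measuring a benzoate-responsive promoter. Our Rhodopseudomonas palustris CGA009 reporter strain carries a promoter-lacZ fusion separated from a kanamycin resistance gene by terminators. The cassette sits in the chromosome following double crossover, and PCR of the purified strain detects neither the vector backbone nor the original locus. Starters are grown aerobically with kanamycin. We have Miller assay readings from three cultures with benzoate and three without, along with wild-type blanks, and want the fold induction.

1. Establish where the reporter resides. On some replicating plasmids, kanamycin lets CGA009 grow with less than one plasmid per chromosome, which is why plasmid work defaults to gentamicin and a copy number check. This cassette is chromosomal and fully segregated, so every daughter inherits it.
2. Keep the strain and its kanamycin starters, because inheritance here does not depend on the drug.
3. Calculate Miller units and subtract the wild-type blank to remove background.
4. Divide the benzoate mean by the untreated mean, and report replicate variation to show the uncertainty.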